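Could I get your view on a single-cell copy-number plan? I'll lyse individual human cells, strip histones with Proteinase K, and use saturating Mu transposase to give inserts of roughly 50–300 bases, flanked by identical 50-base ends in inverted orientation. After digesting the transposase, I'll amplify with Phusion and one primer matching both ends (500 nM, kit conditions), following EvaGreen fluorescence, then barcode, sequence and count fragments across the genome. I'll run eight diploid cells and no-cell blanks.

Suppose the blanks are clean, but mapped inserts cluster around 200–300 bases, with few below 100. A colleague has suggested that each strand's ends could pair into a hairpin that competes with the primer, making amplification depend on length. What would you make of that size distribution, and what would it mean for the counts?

I'd read that distribution mainly as suppression of short fragments during PCR, so your counts would come from a length-selected subset of each genome.

After denaturation, every strand carries two complementary 50-base ends. Could the primer outcompete them? On a short strand, the ends are tethered at an effective concentration of very roughly tens of micromolar, against 0.5 µM primer. A 50-base stem is also more stable than an ordinary primer duplex, so it closes first on cooling and hides the priming site. Longer strands close less readily and get primed more often. Even a modest difference compounds: 1.5-fold versus 1.8-fold per cycle becomes roughly 40-fold over 20 cycles.

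Incomplete transposition, bead cleanup and poorer mapping of short inserts could contribute too. Clean blanks only argue against contamination, and EvaGreen won't reveal which fragments are being lost.

For copy number, I'd expect fewer unique fragments, noisier bins and poorer resolution, with systematic bias wherever Mu's insertion preferences alter local fragment length. Large gains and losses should remain callable if you count deduplicated fragments in wide bins and normalise against your diploid cells, but the counts won't be absolute.

I'd amplify an equimolar mix of 50–300-base inserts carrying your ends and size the products before cleanup. If the short ones drop out, switch to different adapter sequences on the two ends, or deliberately make longer inserts.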